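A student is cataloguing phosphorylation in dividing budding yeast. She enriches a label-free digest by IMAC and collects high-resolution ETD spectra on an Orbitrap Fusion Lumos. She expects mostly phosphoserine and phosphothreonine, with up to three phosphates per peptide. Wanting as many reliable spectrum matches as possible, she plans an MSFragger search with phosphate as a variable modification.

Question 1: When does a plan like hers miss many matches?

Answer: It falls short in HCD at normalized collision energies of about 35 or above. Most serine and threonine phosphates then detach, so predicted fragments bearing intact phosphate find little support. In that setting, searching phosphate solely as labile mass offsets finds more matches than variable modifications do, whether alone or combined with offsets.

Question 2: Which detail determines whether that applies to her data?

Answer: Her spectra were produced by ETD. Electron transfer cleaves the backbone while largely preserving phosphate, so the fragments carry the mass that a variable modification predicts. Treating every phosphate as lost would neglect useful evidence and could reduce her identifications.

Question 3: How should she proceed?

Answer: She should run the conventional search she planned. She sets 79.96633 as a variable modification on S, T and Y, allows up to three per peptide, and searches c and z ions. She then validates the matches, filters to 1% FDR and localizes the sites as usual.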